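An ingredient left out of a recipe may still reach the experiment, either as itself or as something that does the same job. The supposedly deprived condition is then partly supplied.

Stem cells are guided toward germ-cell precursors by two successive doses of the growth factor BMP4. Some rhinoceros cells yield most precursors when the second is omitted, possibly because the first was sufficient. Those cultures make a poor negative control.

Frog larvae kept unfed in apparently clean water are assumed to live on yolk. Yet their guts can fill, possibly with microbes or debris, so yolk may be credited with mass that came from elsewhere. In neither case does omission guarantee absence.

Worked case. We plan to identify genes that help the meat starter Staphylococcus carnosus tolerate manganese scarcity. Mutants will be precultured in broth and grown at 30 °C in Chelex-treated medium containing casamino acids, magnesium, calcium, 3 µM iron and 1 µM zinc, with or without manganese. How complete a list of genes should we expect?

The broth resembles the first dose of growth factor, since its effects may carry forward. Iron resembles the larvae's unnoticed meals, being available throughout. In the related S. aureus, 1 µM iron abolishes one mutant's defect under manganese scarcity, probably by standing in as an enzyme cofactor. We should therefore suspect that the list will be short, with useful genes scored as unnecessary.

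An add-back panel should show whether this happens in S. carnosus. Restore only 1 mM MgCl₂ and 100 µM CaCl₂, leaving out manganese, iron and zinc. Preculture in that base, then dilute 1:100 into base alone and base with each metal at 1 µM. A defect relieved by manganese and also by iron alone is one that the original plan would have missed. Assign it to manganese only after a separate test, such as showing that it worsens in a background lacking manganese importers.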